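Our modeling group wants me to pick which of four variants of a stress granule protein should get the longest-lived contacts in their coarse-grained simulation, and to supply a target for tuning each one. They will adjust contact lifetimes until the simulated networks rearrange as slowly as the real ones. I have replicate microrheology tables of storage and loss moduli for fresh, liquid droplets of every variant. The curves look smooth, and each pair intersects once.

Whatever times I hand over will be built into every simulation, so they must belong to the network. Taking 1/ω at each intersection is tempting, but one intersection doesn't imply one mode. If a variant's fast conformational viscosity, η₀, is beyond about 25% of its slow viscosity, η₁, I'd mostly be timing chain motion. That target could be several times too small, or over ten times, and I might pick the wrong variant.

Instead I'll fit each pair of curves jointly to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], summing over two modes. I need rad/s, nonnegative parameters, log residuals and several starts, plus an information criterion to see whether one mode would do.

The slower time, τ₁, becomes the target, provided my frequencies reach down to 1/τ₁. I'll resample replicates for intervals and name no winner if the leaders are indistinguishable. I should also send τ₀ and η₀/η₁, and tell the modelers that linking τ₁ to network rearrangement is an inference.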